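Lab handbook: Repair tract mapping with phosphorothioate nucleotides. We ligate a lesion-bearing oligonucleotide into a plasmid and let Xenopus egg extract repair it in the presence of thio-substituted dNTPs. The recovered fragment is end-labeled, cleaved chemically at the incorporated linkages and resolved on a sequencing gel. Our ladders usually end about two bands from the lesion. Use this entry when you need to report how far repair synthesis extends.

Nothing in this substrate's preparation introduces supercoils. Freshly ligated plasmid is relaxed, so egg extract will give a short ladder even though it can make mostly longer tracts on supercoiled DNA.

1. Remove unsealed circles with exonuclease, because existing nicks invite unrelated synthesis.
2. Supercoil half with gyrase and ATP (37°C, about three hours), and mock-treat half. This exposes the variable most likely to hide long tracts.
3. Phenol-extract and precipitate both, so that gyrase does not carry over.
4. Check them on a chloroquine gel, since ethidium gels mainly establish closure.
5. Repair both to completion at two extract concentrations, which can affect length. Leave the lesion uncut, as prior incision shortens patches.
6. Read the ladder on both sides of the lesion, because this extract usually excises slightly upstream too.
7. Repeat with lower downstream GC content, which can also lift the apparent cutoff.
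8. Record topology, sequence and concentration with each ladder. Evidence for these effects is still slim, so rely on your paired lanes and confine conclusions to the forms tested.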